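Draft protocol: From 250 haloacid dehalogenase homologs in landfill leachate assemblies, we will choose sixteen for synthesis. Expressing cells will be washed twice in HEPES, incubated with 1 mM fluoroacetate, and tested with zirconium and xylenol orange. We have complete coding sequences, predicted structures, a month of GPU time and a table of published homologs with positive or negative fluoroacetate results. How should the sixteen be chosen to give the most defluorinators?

Comments: Phosphate interference is the familiar worry with this assay, but the HEPES washes deal with it.

The open step will exclude most candidates on a prediction alone. It is tempting to base such a prediction on one plausible feature that separates a few controls, but small sets flatter a rule, particularly when the trait has contributions from all over the molecule.

With your structures and GPUs, that feature would be halide-pocket compactness. It doesn't reliably distinguish defluorinators, so you could spend the month discarding active enzymes. Clades don't distinguish them either. Specificity lies partly outside the active site, including in the C-terminal tail, and a whole-sequence classifier has better support, though few of its predictions have been tested.

1. Align the candidates and assayed homologs by a structure-aware method, retaining both termini.
2. Drop invariant columns, one-hot encode the rest, and train a 1,000-tree random forest on the assayed set.
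3. Hold out whole clusters, keeping mutants with their parents, and compare with nearest-homolog prediction. If both do poorly, select for diversity.
4. Otherwise, order about thirteen diverse high scorers, preferably above 0.8, and three with lower scores.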